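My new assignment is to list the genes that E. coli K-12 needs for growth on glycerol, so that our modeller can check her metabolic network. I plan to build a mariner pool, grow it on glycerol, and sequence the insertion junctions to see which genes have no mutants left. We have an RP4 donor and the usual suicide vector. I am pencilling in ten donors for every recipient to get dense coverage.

A rushed list would call some genes necessary simply because I never recovered insertions in them. Short genes are especially easy to miss in a thin library, and deeper sequencing cannot restore absent mutants.

My proposed ratio could make the library thinner. With nothing on the vector to block repeat mating, that much RP4 transfer machinery wipes out much of the colony-forming recipient population. A respectable insertion frequency among those left would give me no warning.

I need the exclusion gene trbK expressed from within the transposon. I'll use BBa_J23108 and a ribosome-binding site with a De Novo DNA calculator target of 50,000 units, then run the 10:1 cross on LB agar, at 30°C for 5 hours, and counterselect donors. That gives roughly a thirtyfold gain in edited cells over the ordinary vector, although siblings mean that I must measure coverage as unique sites.

Since the retained trbK might affect fitness, I'll compare the same pool before and after glycerol growth. The modeller will get calls only for genes well covered at the start.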